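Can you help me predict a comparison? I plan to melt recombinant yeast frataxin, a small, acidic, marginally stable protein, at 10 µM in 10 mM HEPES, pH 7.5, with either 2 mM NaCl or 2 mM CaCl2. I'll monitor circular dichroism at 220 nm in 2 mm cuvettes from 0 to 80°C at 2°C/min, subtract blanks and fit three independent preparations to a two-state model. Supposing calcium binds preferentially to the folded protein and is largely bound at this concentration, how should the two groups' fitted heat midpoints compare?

Suppose the three preparations agree and the blanks are flat, yet the comparison proves wrong. One shared error could be heating faster than the protein equilibrates. To reverse the result, however, relaxation would have to take minutes and delay the sodium sample much more than the calcium sample. A small, marginally stable domain should relax within seconds or less near its midpoint, and even a ten-second lag costs only about 0.3°C. Cuvette temperature lag should affect both groups similarly. Calcium-promoted aggregation could distort a melt, but is unlikely to erase the shift at 10 µM; a cooling scan would check reversibility.

The fit could also hide an error. At low salt, yeast frataxin unfolds in the cold as well as on heating and is incompletely folded even at its optimum. Treating the coldest points as a native baseline could bias the midpoint by perhaps a few degrees. A two-state Gibbs–Helmholtz fit including the heat capacity change handles this.

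Finally, 2 mM CaCl2 contributes 6 mM ionic strength, against 2 mM for NaCl. The extra screening should stabilise this acidic protein, reinforcing the effect of binding, although the whole shift cannot then be assigned to specific sites.

The CaCl2 group should therefore have the higher fitted heat midpoint, because preferential binding to the folded state raises the free energy of unfolding. As rough estimates, the NaCl midpoint should lie near 30–35°C, with calcium raising it by several degrees to ten or more.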